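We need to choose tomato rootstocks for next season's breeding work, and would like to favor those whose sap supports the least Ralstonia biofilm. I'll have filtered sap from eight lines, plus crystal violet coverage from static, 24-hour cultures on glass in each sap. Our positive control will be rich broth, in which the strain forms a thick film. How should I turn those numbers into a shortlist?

First make sure your assay can show biofilm in sap at all. Bare glass can keep coverage low even in sap that supports much more on another surface, so every rootstock could look promising. Your broth control won't expose this.

Measure growth and coverage in the saps and broth. If the saps give ample biofilm, rank them directly. Before crediting any sap with a low score, retest it on bare glass and glass coated with carboxymethyl cellulose–dopamine. Coating yields about sixfold higher coverage in tomato sap, although that is known for just one strain, so confirm it with yours.

Make up the conjugate at 20 mg/mL in water, adding 20 µL of 1 M NaOH per mL. Treat the glass overnight at 37°C and rinse three times. Start cultures at OD600 0.1, hold for 24 hours at 28°C, stain for 25 minutes in 1% crystal violet, and wash three times. Average at least ten fields, subtracting a cell-free blank for each sap and surface.

If coating raises net coverage, build the shortlist from all eight saps on coated glass. If it doesn't, postpone ranking while you examine nutrients, time and flow.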